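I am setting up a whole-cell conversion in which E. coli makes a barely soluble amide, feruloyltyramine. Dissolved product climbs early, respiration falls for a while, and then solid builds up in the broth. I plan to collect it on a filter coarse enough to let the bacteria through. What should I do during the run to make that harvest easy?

Let the product supersaturate and nucleate on its own, then vacuum-filter the broth fresh through 16–40 µm sintered glass. Avoid storing it beyond two days, even refrigerated. Seeding is the textbook route to larger particles, but here pure or crude seeds can clog the filter despite removing the concentration spike. They do not improve titer or prevent the respiration dip, which normally passes within hours. The evidence is limited, so if unseeded runs fail, test seeds alongside an unseeded control and compare filtration time and recovery.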